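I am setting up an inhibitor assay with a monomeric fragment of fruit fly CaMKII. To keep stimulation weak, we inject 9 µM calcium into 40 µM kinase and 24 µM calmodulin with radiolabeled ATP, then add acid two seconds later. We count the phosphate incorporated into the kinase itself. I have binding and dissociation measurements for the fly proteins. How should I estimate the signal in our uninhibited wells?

Calculate calmodulin loading with separate rate equations for its two lobes, drawing on a total of just 9 µM calcium. The N-lobe loses ions quickly while the C-lobe gains them slowly, so few molecules are likely to hold four at once. An equilibrium estimate of that population could promise around a hundred times too much signal, even after the severalfold reduction from excluding partly loaded forms.

Use all nine combinations of zero to two ions per lobe, and let each bind kinase. Fit rates to your dissociation data, keeping the product of equilibrium constants around each closed cycle equal to one. Have calmodulin-bound subunits pair and phosphorylate, starting with 1 per second for four ions and a tenth to a twentieth of that for one filled lobe. Verify that four-ion species never sum to more than 2.25 µM.

Multiply the product concentration at two seconds by well volume, ATP specific activity and counting efficiency. The rates and error sizes are unverified for your fly construct, so vary pairing affinity and count a few control wells before screening.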